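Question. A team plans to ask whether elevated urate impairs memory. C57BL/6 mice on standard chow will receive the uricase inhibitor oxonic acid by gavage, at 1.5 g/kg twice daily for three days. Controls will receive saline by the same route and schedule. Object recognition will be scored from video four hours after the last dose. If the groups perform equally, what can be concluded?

Model answer. Gavage stress is the obvious worry, but both groups undergo the same handling.

The weaker link is the assumption that hindering a process must shift whatever lies downstream. A system with more capacity than it needs can lose much of it invisibly. Thus dendritic cells left with fewer antigen-displaying molecules by chloroquine still stimulate T cells normally when given abundant peptide, probably because the response remains saturated.

Here, residual uricase may dispose of urate about as well as before. The team could declare high urate harmless to memory without ever having produced it.

This is a suspicion for C57BL/6 mice, but in ICR mice the same regimen can leave four-hour plasma urate near control values. Supplementing each dose with 1.5 g/kg inosine, a precursor, achieves only about 120 µM. Outcomes are inconsistent across laboratories, and oral inhibitor alone at 250 mg/kg daily for seven days can raise urate in Kunming mice, alongside renal injury.

Equal scores would therefore show only that the treatment had no detectable effect on this task. Rather than extrapolate from injections, the team should measure urate after saline and inhibitor at roughly one, two, four and eight hours. If inosine proves necessary, they should compare the combination with inhibitor alone and include an inosine-only group. They should also assay brain urate, since tissue need not follow plasma.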